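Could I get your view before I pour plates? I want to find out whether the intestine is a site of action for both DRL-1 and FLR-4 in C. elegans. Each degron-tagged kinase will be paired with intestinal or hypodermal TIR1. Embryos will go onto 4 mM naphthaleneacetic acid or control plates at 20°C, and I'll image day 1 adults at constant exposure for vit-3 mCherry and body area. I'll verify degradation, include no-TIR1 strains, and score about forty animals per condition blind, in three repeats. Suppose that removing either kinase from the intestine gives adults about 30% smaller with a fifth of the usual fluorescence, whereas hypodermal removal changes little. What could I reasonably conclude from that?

My first thought is about timing. Depletion runs throughout larval growth, so small, dim adults could reflect delayed or disturbed development. Would that change the answer? It would if you were claiming an ongoing requirement in adults, but your question is where the kinases act. A developmental defect caused by removing a kinase from the intestine still places its action in the intestine. Delay could exaggerate the reporter difference, because vit-3 rises steeply in young adults, so I would define day 1 by developmental stage. Among stage-matched adults, a few hours of mismatch is unlikely to explain both a fivefold loss of signal and a 30% smaller body. Nor would smaller size alone account for that much dimming.

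Next I wonder whether 4 mM naphthaleneacetic acid, or the tags themselves, could produce the phenotype. The no-TIR1 strains test the compound, and the untreated plates would reveal impairment from tagging or basal degradation. The nearly normal hypodermal strains receive the same compound, which also argues against general toxicity. Because you will verify degradation, their weak response is unlikely to be a simple failure of depletion.

Provided those controls look normal, I would conclude that the intestine is a site of action for both DRL-1 and FLR-4, with each needed there for normal body size and vit-3 reporter expression. Hypodermal expression appears largely dispensable for these traits at the depletion achieved. The result would not show that the intestine is the only site, that intestinal expression is sufficient, or that the kinases act in one pathway. Starting auxin at late L4 could later address an adult requirement, but I would pour the plates as planned.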